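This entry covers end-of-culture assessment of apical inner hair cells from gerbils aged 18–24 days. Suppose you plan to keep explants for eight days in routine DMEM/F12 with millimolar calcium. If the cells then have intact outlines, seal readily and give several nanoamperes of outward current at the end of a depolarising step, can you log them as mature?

That result shows survival only. Under these conditions, fast BK current disappears by about day 5 while a large slow current remains.

1. Record acute tissue in 1.3 mM calcium, because you need a mature reference. Include equally old untreated cultures with any treatment, to separate its effect from time in culture.
2. Measure near −25 mV, 0.7 or 1.0 ms into the step. Reading this early separates BK from the slow current.
3. Apply hyperpolarising steps from −64 mV. Immature I_K1 can return, at roughly 100 pA by day 8, although the evidence is thinner.
4. To retain BK longer in future cultures, buffer calcium to about 40 µM with 2.2 mM HEDTA. Millimolar calcium suppresses the resting transducer current that helps maintain BK. Permanent retention and prevention of I_K1 are not established.
5. Check your own readout, because low calcium may disturb adhesion and synaptic release. An alternative is 40 mM potassium with 1.3 mM calcium, which delays the loss less effectively.

Log cells lacking BK as regressed, and use acute tissue if culture cannot preserve what you need.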